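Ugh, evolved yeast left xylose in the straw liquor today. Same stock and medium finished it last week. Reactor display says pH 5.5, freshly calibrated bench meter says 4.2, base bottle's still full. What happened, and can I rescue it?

Most likely the reactor's pH probe is reading high, so the controller never called for base and the culture really did fall to 4.2. At that pH, nearly 80% of the acetic acid in straw liquor is undissociated, against about 15% at 5.5. That form enters the cells, and xylose fermentation suffers much more than glucose fermentation. A rescue has a fair chance if the exposure was only hours.

Confirm with a fresh sample read immediately, then look at the pH log. A flat trace suggests a cracked or fouled probe or a bad cable, while a responsive one suggests a calibration offset. A failed pump alone wouldn't explain the disagreement.

To rescue it:

- Turn off automatic pH control and save a sample for sugars, ethanol, acetate and lactate.
- Add 2 M KOH or NaOH in small portions with good mixing until the bench meter reads 5.5 to 5.8. Titrating a 20 mL sample first tells you roughly how much you need.
- Check the cells with methylene blue. If most are alive, give them 12 to 24 hours, measuring xylose and pH every few hours.
- If viability is below about half, or xylose hasn't moved by morning, add fresh cells at 1 to 2 g dry weight per litre, ideally grown with xylose and some diluted liquor.

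While you're at the microscope, look for bacteria. Yeast can cause this pH drop alone, but plenty of rods plus lactate means contamination, and I'd restart because raising the pH will favour them. Either way, keep this run out of your rate and yield comparisons.

Before the next run, clean the probe and recalibrate at pH 7 and 4, replacing it if it's sluggish or the slope is below about 90%. Prime the base line, and compare against the bench meter after sterilisation and daily, since autoclaving and lignin deposits can both shift the reading.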